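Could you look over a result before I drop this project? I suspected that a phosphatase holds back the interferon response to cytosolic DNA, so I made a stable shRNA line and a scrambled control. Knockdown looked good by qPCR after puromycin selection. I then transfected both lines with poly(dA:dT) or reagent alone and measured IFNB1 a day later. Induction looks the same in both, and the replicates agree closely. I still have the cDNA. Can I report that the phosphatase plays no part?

First, run the phosphatase assay on that cDNA, in all four groups. Poly(dA:dT) can restore a silenced transcript within a day while leaving its level in controls unchanged, so your lines may have converged. Evidence for this is limited, but checking takes one plate.

Calculate ΔCq as target minus reference, then the fraction remaining, R = 2^−(ΔCq_knockdown − ΔCq_control), separately for mock and stimulated samples. If stimulation pushes R toward 1, your null is inconclusive, and you should repeat with a knockout or acute inhibitor. If the protein stays depleted throughout, look for another explanation.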